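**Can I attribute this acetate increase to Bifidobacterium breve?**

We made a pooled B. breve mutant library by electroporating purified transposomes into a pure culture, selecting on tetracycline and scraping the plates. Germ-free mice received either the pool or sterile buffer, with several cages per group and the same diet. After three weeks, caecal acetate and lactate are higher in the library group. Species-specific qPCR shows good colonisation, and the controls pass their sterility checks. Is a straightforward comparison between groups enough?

Yes, go ahead with the comparison you planned.

Pooled libraries need an extra check when they are made by conjugation. The live E. coli donor can survive selection, get scraped into the pool and colonise germ-free mice. It can then alter acetate and lactate without registering in a qPCR for the intended species. However, you delivered purified transposomes by electroporation. There was never a live donor to carry over, so you have no reason to add donor plating or a counterselection. Your facility's routine contamination monitoring applies as usual.

Express each metabolite per gram of caecal contents and compare the groups, accounting for shared housing by analysing cage means or fitting cage as a random effect. Give effect sizes with confidence intervals, and correct for multiple testing if these two acids came from a larger panel. Report the qPCR loads alongside them.

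You can then say that colonisation with the B. breve library raised caecal acetate and lactate, which fits the normal fermentation products of bifidobacteria.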